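Anyone staining an embryonic chick retina would naturally assume that a cell containing neurofilament-M is a ganglion cell, the kind that wires eye to brain. Early on, however, precursors of every other neuronal class briefly make it too. Checking position won't save you, because some migrate toward the same surface.

So a marker is exclusive only among the cells it was tested on, and location adds nothing when the alternatives live side by side. Now try a tree.

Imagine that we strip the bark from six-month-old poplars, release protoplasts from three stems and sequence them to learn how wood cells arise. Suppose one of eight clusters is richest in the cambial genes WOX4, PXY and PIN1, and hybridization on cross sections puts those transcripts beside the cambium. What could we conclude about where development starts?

Again we have a label backed by an address. Our three genes are the neurofilament, and the other cells carrying them are ray parenchyma. Rays pass through the youngest xylem, so they have the right address as well. One thing is worse than in the retina: most of the cells we wanted left with the bark. The top cluster may therefore be differentiating rays, a destination, and our hybridization would seem to confirm a lineage drawn in reverse.

Not every lab finds this, so you must check, and with far more than three genes. Cut rays, vessels and fibers out of frozen sections by laser, ideally from the same internode, and sequence three replicates of each. Name a cluster when whole-transcriptome correlation and shared upregulated genes point to the same reference. Only with those three endpoints fixed should you search the other clusters for beginnings.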